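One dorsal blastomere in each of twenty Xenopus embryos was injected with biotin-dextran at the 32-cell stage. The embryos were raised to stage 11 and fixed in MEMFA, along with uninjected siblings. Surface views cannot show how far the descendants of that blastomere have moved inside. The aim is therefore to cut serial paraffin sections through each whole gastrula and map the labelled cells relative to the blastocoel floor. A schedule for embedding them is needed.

Clear these gastrulae in pure xylene overnight, for 12–16 hours. The reasoning follows from how a section is made.

A section holds together where wax supports it. Wax mixes with xylene but poorly with alcohol, so any alcohol left after clearing keeps wax out. Small specimens normally exchange solvents quickly, which suggests 30 minutes of xylene to avoid brittleness. A gastrula, however, is packed with yolk. If yolk slows exchange, brief clearing leaves an unsupported centre that crumbles. Yolk therefore argues for more time, whatever the diameter suggests.

After at least an hour in MEMFA, give 24 hours in 70% ethanol, one hour in absolute ethanol and one hour in absolute isopropanol. Clear overnight, infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm. Biotin-dextran remains detectable.

The slow-exchange explanation is untested, and the benefit rests on one laboratory's qualitative experience. Section the siblings first, checking that the vegetal yolk stays in place and the blastocoel roof is intact.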